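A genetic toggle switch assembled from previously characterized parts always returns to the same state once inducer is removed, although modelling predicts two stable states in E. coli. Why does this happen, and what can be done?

The two arms are most likely unbalanced, so one repressor always wins. Bistability requires each repressor to hold the other off while leaking little in its own off state. Parts rarely keep their measured strengths in a new construct, because translation depends on the adjoining coding sequence, and copy number, readthrough and growth conditions change too. The real circuit can therefore lie outside the model's bistable region.

First confirm that it really flips. Apply each inducer at saturation for about six hours, wash twice, and dilute into inducer-free medium. Keep the cells in exponential growth and follow them for 10 to 20 generations, ideally by flow cytometry or microscopy. If the whole population switches and then drifts back, imbalance is the likely cause. If it never switches fully, induce for longer and check inducer uptake and the losing arm's function. If two distinct populations persist while one gradually takes over, suspect a growth difference or noise-driven switching, and compare growth rates in the two states.

For imbalance, weaken translation of the winning repressor, the one expressed in the default state. Make a degenerate ribosome binding site library of 20 to 50 variants spanning about a hundredfold, and screen one or two plates of clones. You can also tune that repressor's start codon, but randomize it to NNN and screen, since codon strengths measured on a reporter can shift severalfold and change rank on another gene. Set each clone both ways, grow without inducer, and keep those whose output still depends on their history. Strengthening the losing arm is better if its expression is low and the cells are healthy. If one state slows growth, reduce expression or copy number instead.

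A useful check before cloning is to titrate in a little of the inducer that inhibits the dominant repressor. If memory appears at an intermediate concentration, rebalancing should work. Also check for a host copy of either repressor, particularly lacI or lacIq.

If no variant holds both states, sequence the whole plasmid and measure each arm's response curve in the final backbone, then refit the model. Leaky or shallow repression calls for stronger terminators, tighter promoters or a more cooperative repressor.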